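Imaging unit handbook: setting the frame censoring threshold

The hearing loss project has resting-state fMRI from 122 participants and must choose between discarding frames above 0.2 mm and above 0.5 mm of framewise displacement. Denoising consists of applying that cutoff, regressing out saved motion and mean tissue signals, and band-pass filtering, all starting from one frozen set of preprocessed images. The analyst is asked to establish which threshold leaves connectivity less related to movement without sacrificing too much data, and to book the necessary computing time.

Book one run per threshold. Repeated processing is needed when denoising involves a random start, as ICA-AROMA does, particularly with DiCER after it. In that case, even cohort-level scores move between runs, and we report the mean and range of about ten repetitions. This project uses only a cutoff, a regression and a filter on frozen inputs. Each gives the same output every time, so the ordinary procedure applies.

1. Set the minimum usable scan duration in advance, and compare only participants who meet it under both thresholds. Otherwise, a change in the sample could pass for better cleaning.
2. Process those participants once under each threshold, with the same atlas and filter settings. This leaves censoring as the only difference.
3. Estimate connectivity from the retained frames. Correlate each edge across participants with mean framewise displacement calculated before censoring, so that both options face the same motion measure. These correlations are the QC-FC values.
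4. Record their signed mean and median absolute value. Both are needed because large correlations of opposite sign can average to zero.
5. Compute the Spearman correlation between QC-FC and the distance between regions. A good overall score can conceal motion effects concentrated in nearby pairs.
6. Tabulate the minutes retained and participants lost, and check that familiar networks remain distinct. Stricter censoring can reduce artifact while leaving too little data for reliable estimates.
7. Bootstrap participants, using each resample for both thresholds, to obtain a 95% interval for the difference. This captures sampling uncertainty, which remains even when processing is exactly repeatable.
8. Adopt the stricter threshold if its improvement is clear and the data loss is acceptable. File the scripts and software versions with the decision so that another analyst can regenerate it.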